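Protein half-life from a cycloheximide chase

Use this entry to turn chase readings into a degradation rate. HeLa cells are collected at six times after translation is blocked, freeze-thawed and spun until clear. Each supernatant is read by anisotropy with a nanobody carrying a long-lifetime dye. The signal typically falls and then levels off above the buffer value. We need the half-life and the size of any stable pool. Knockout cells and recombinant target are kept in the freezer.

1. Digest samples and knockout lysate with a Benzonase-type nuclease in 5 mM MgCl2, starting with 90 minutes at 37 °C, then spin. Dissolved DNA and RNA survive centrifugation and can slow the probe, imitating a stable pool.
2. Follow an irrelevant, identically labeled nanobody with and without enzyme, extending digestion until background plateaus. The benefit varies, and subtraction alone cannot recover lost range.
3. Immunoblot the target, because losses during digestion distort decay.
4. Subtract the control, calibrate in digested knockout lysate, and only then fit concentrations. The half-life is ln(2)/k, where k is the fitted decay constant.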